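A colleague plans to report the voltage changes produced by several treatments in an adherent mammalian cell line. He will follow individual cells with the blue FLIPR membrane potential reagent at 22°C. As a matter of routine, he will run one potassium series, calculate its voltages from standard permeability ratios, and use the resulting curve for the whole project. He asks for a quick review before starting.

The imaging is suitable, but the voltage assignment should change. In some HEK cultures, the Goldman-Hodgkin-Katz equation with ratios taken from elsewhere yields changes that are a third to a half too low. In the same cultures, a Nernst fit restricted to K⁺ above 10 mM agrees with voltage clamp to about 10%. Replication will not remove such a bias, since too narrow an assigned span makes the dye appear more sensitive and reduces every converted response.

I recommend the following procedure.

1. Record baseline fluorescence, F0, in 5 mM K⁺.
2. Apply 20, 35, 65 and 120 mM K⁺, removing an equal amount of Na⁺ and keeping the dye and quencher concentrations fixed.
3. Read each plateau, F, after about 30 seconds, and subtract background from all readings.
4. Fit ln(F/F0) against ln(K/5) for those four solutions. Do not force the line through zero, as cells deviate from Nernst near resting K⁺.
5. Take the slope as the apparent charge, |z|, and compare it with 0.7, its approximate value under voltage clamp.
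6. For an acceptable fit, convert treatment responses using ΔV = (25.4 mV/|z|) × ln(F/F0).

The fifth step deserves the most attention. Nernst requires K⁺ to dominate the potential, and lines such as HEK293T and CHO can depolarise by only half the predicted amount or less. A slope much lower than 0.6 therefore warns that his results could be too large by a factor of two or more. A value of 1 or higher is grounds to suspect the opposite error. Curvature also calls for an electrical check.

One curve for the whole project is insufficient, since even cultures of HEK cells differ from one another. He should fit every preparation, proceed with those giving a straight line near 0.6–0.7, and obtain electrode measurements for the rest before quoting any voltages.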